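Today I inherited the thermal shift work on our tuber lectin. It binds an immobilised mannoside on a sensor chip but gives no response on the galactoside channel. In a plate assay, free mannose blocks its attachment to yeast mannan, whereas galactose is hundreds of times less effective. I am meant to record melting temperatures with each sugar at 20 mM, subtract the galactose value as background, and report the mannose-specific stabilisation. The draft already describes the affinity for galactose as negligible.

A quick subtraction could remove real binding as though it were background, making mannose's effect look too small and leaving a false claim in the draft. The chip offers galactose tethered at its anomeric carbon, and the plate watches only the mannan sites. If another pocket holds galactose with its anomeric hydroxyl facing inward, both would be negative even if galactose bound as well as mannose. Nobody knows how common that is, so I need to measure free galactose binding on this protein.

I will use isothermal titration calorimetry on mannose, galactose and two other possible controls. My starting conditions will be 50 µM lectin and twenty 2 µL injections of 20–50 mM sugar in matched buffer. I will subtract sugar-into-buffer runs and adjust concentrations until the final sugar level is several times Kd.

With weak binding, c = n[protein]/Kd will fall below 1, so I can't trust a fitted site number n. I will fix several plausible values and see whether Kd holds steady.

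Next I will compare IC50(galactose)/IC50(mannose) with Kd(galactose)/Kd(mannose). Agreement within a few fold would fit shared sites. If the first is far larger, I will titrate galactose again with saturating mannose in cell and syringe. Binding at an independent site should remain.

Then I will choose a control with low occupancy, calculated as 20/(Kd + 20) with Kd in mM. A Kd of 2 mM means about 90% occupancy, and even 80 mM means 20%. Any flat trace gets repeated at a second temperature, since binding can be nearly heatless.

If I can't get instrument time, I will compare melting curves across concentration series of several dissimilar sugars against buffer alone before subtracting anything. The draft will then say that immobilised galactoside was not bound, free galactose competed poorly, and its affinity remains undetermined.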